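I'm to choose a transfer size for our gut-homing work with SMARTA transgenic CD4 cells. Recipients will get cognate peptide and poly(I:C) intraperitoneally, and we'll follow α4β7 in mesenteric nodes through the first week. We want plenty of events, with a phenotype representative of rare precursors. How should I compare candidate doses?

This response keeps changing, so agreement on one day needn't hold for another. A late look can miss something already finished. In zebrafish, a DNA label supplied after day-long hair cell damage can miss regenerative division, probably because precursors have already copied their DNA. I could similarly approve a dose that distorts our earliest measurements.

That happens with OT-II cells. Despite the competition argument, 50,000–200,000 give a higher α4β7+ fraction than 5,000 on day 3, for unknown reasons. The excess is gone by day 5, and CXCR5+ frequency and relative egress aren't detectably affected.

For SMARTA that's only a suspicion. I'll test 5,000, 50,000 and 200,000 cells with identical immunization, take nodes on days 3 and 5, and choose the smallest dose giving enough events.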